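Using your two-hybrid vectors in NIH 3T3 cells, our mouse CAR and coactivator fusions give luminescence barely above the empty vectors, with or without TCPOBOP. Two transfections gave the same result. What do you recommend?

We recommend first running the positive control pair in your NIH 3T3 cells and in HEK293T or COS cells, alongside your CAR pair. Mouse CAR binds coactivators even without ligand, so low signal in both conditions points to transfection or the fusions rather than the TCPOBOP.

If the positive control is weak only in NIH 3T3, poor transfection is the likely cause. Switch lines, or optimise with GFP at about 70% confluence. For 24-well plates, start with 200 ng reporter, 100 ng of each fusion and 10 ng Renilla, if it is not already encoded. If the control fails in both lines, use fresh substrate and confirm that the reporter carries Gal4 sites.

If the control works but CAR does not, sequence the junctions for frame errors or intervening stop codons, and blot for Gal4 and VP16. CAR needs its complete ligand-binding domain, including the C-terminal helix, and the coactivator needs its LXXLL motifs.

Should both fusions be intact, try the coactivator's interaction domain on Gal4 and CAR on VP16, at ratios from 1:3 to 3:1. Also compare wells with and without about 100 ng unfused RXRα, CAR's dimer partner, keeping total DNA constant. The related receptor FXR can need added RXR for recruitment even though Gal4 binds the DNA, but CAR may differ. If signal rises, check that it disappears when empty VP16 replaces CAR. Gal4-CAR alone with 250 nM TCPOBOP for 24 hours is a useful functional check and fallback assay.

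Once signal appears, expect high basal activity. Adding about 5 µM androstanol lowers it and makes the TCPOBOP response clearer.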